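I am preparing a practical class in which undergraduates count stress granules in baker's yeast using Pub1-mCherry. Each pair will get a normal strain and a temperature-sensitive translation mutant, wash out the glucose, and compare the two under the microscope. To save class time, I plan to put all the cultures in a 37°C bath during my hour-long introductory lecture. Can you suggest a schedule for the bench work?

Keep the cultures at 25°C through the lecture, then have students resuspend them in prewarmed 37°C glucose medium for only 10 minutes. Follow with 10 minutes in warm glucose-free medium and immediate imaging. A lecture-length bath can suppress granules in normal yeast, making both strains look defective.

Rehearse with heated and unheated wild type, since these timings have limited support and may need adjusting for your marker. If few cells show granules, heat less. Starving longer risks granules fading. Should the mutant need more time to lose function, try 33°C during the lecture.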